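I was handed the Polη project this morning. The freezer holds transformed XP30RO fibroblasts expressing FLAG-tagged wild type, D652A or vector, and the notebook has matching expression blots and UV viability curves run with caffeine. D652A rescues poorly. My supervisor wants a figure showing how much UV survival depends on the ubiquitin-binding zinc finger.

I can't rest this on D652A, because a mutated finger can leave Polη scarce on chromatin and hurt survival more than having no finger. I'll build residues 1–511 with an added nuclear localization signal, plus a full-length PIP2 mutant to control for the lost PCNA-binding box. Disabling every remaining PIP box in both will test redundancy. All lines need chromatin fractionation, with and without UV. If D652A is depleted and underperforms the truncation, I'll base the figure on truncation versus PIP2 mutant, expecting a partial effect and noting that the cut removes other sites too.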